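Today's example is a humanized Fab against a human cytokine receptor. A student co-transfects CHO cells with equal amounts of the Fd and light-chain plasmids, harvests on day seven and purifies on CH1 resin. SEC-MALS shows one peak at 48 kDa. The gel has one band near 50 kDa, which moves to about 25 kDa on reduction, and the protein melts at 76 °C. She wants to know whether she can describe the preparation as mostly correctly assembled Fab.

Think about how those readings are produced. The resin catches anything with CH1, light scattering weighs it roughly, the gel reveals a disulfide link, and the melt shows a stable fold. Which of them detects a light chain specifically? None does.

We usually assume it is there because the chaperone BiP holds unpaired CH1 inside the cell. But some humanized heavy chains pair with themselves and get out, even when light chain is being made. Two copies of Fd, the VH-CH1 chain, form a disulfide-linked homodimer of about 50 kDa that can melt in the mid to high seventies. It passes all four of her tests, yet should not be expected to bind the antigen. Many sequences make essentially none, while a susceptible one can make a great deal. For now, she must write "consistent with Fab, Fd homodimer or a mixture."

Her first step matters most. She calculates the masses of Fd–light, Fd–Fd and light–light, subtracting 2 Da per disulfide and allowing for modifications, and looks for each by non-reduced intact LC-MS. Why non-reduced? Because a mixture also gives both chains on reduction.

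Second, she transfects Fd alone and purifies it identically. Plentiful, clean dimer shows susceptibility and gives her a standard, though it does not measure her batch.

Third, she resolves the reduced chains of her batch and measures the calibrated molar Fd:light ratio, R. If only Fab and Fd dimer are present, the dimer fraction is (R−1)/(R+1). A ratio of 2 would mean one third dimer.

Fourth, if she finds dimer, she raises the light-chain plasmid, perhaps to a fivefold excess. Light-chain affinity capture should also remove it, though that rests on reasoning. Mutating interface residues in heavy-chain CDR2 or CDR3 is a further option.

Finally, after any change, she rechecks both intact mass and binding.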